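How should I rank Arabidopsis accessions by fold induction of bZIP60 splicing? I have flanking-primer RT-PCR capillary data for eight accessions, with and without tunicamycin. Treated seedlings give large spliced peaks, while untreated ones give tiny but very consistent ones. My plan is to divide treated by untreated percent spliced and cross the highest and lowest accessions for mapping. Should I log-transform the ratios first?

Check your denominator before choosing parents. Those tiny untreated peaks may contain no real splicing, because PCR can make a spliced-size product from unspliced bZIP60, probably at the double hairpin. That barely affects strongly induced values, but it could determine your whole ranking, and taking logarithms will not help.

Repeat the PCR with replicate genomic DNA from the accessions, using comparable unspliced input and the same conditions and run. Set the detection threshold three standard deviations above its mean spliced-size signal.

Also run template dilutions. With both peaks linear, correct each spliced molar fraction f using the genomic fraction b, as (f − b) / (1 − b). If seeing the small peak saturates the large one, calibrate with in vitro transcribed spliced RNA. Multiply interpolated copies by the cDNA dilution factor, divide by micrograms of input RNA, and subtract the genomic background in those units.

Wherever untreated seedlings fall below threshold, you cannot estimate a fold change. Report that no splicing was detected above background, and choose your parents by their corrected treated levels instead.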